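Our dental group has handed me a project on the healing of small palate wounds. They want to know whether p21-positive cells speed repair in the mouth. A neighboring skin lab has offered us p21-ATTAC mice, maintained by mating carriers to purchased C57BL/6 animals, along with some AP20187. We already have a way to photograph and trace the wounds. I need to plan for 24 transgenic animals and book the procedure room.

With a wild-type parent, every carrier on offer is heterozygous. That is my biggest problem. In skin, one 2 mg/kg dose can slow healing in homozygotes while leaving heterozygotes apparently unaffected, probably for lack of caspase. Using these mice directly could make failed killing look like dispensable cells.

My order of work will be as follows.

1. I will intercross the carriers and type the pups by genomic qPCR. ΔCt is transgene Ct minus reference gene Ct, and ΔΔCt subtracts the ΔCt of a known heterozygote. Homozygotes should give 2^(−ΔΔCt) near two.

2. I will fill both drug and vehicle groups with homozygotes. A quarter of the pups qualify, so 24 animals means about 96 pups. Alternatively, I can spend a generation establishing homozygous pairs, whose pups all qualify.

3. I will give 2 mg/kg shortly before wounding, including to wild-type controls. Skin translates stored p21 mRNA within about 1.5–3 hours of injury, so waiting days risks missing the cells' contribution. A separate cohort dosed on day 3 will test whether the palate behaves similarly.

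4. I will photograph daily, divide each area by its starting value, and make days 1–3 the main comparison. Early sections will give epithelial tongue length.

5. At about 24 hours, I will stain for p21 protein, since the mRNA may predate injury. I will count epithelium and connective tissue separately and credit effects only to a depleted population.

6. For independent support, I will compare the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

All this rests on limited skin evidence, and labs do not all agree. One copy might suffice in the mouth, so I will include spare heterozygotes in a depletion pilot before committing to the full breeding effort.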